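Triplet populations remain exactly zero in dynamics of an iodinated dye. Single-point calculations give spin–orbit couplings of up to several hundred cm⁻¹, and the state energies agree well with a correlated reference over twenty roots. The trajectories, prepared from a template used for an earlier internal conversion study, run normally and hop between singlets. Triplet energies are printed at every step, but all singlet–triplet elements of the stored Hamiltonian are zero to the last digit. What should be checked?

Most likely the internal conversion template has spin–orbit coupling switched off. Including triplets makes the program calculate their energies, but does not necessarily request their couplings. Weak coupling or slow crossing would still leave nonzero matrix elements.

Run one trajectory for two or three steps at a geometry with known large couplings, keep the scratch files, and check the following in order.

1. See whether the dynamics driver requests the couplings. In SHARC, for example, look for nospinorbit in the input and replace it with spinorbit, then confirm that QM.in requests SOC rather than only H. Read the settings echoed in the log, since defaults may apply.
2. If the request is present, compare the generated quantum chemistry input with your successful single point. The old template may omit the spin–orbit keyword or call a different executable. Copy across the working settings, including the relativistic treatment and iodine basis.
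3. If the couplings appear in the quantum chemistry output but not in the interface output, suspect a parser or version mismatch. Use a supported version, and check the print level and state counts.
4. If the interface passes them correctly, look for a zero scaling factor or an option excluding the triplets. Also inspect both real and imaginary parts of the Hamiltonian in the spin-pure basis, since couplings can be purely imaginary and off-diagonal elements vanish in the diagonal representation.

The fix is confirmed when the stored couplings match the single point and small triplet amplitudes appear within a few steps. Compare the root sum of squares over the three sublevels, remembering that 100 cm⁻¹ is only 0.000456 hartree. Actual hops may take much longer. If the zeros persist, run the package's own intersystem crossing example and substitute your molecule once it works.

The existing trajectories need rerunning from time zero, although their initial geometries and velocities are reusable. Use clean directories so that restart files cannot restore the old settings, and hop in the spin-mixed diagonal representation, which suits couplings this large.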